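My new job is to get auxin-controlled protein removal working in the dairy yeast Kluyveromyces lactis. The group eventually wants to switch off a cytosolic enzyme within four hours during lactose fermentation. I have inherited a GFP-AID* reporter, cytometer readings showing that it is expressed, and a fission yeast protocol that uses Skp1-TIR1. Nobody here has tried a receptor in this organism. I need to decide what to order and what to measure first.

The usual move would be to copy the fusion from the protocol, but that assumes better ligase assembly means better degradation in every host. In S. cerevisiae the fusion can be the weaker receptor. Plain rice TIR1 clears nuclear reporter in tens of minutes, against a couple of hours for the fusion, although it also removes roughly a third of the signal beforehand. The fusion largely preserves that baseline. The evidence is thin and the mechanism unknown, so I cannot assume either yeast predicts K. lactis. I need to build both receptors.

I will give them the same medium-strength promoter, since high expression promotes leak, and put them into the same reporter background. A third strain will carry the identical reporter with no receptor. That is the proper reference because tags change fluorescence themselves.

With independent untreated cultures, I will subtract background and calculate leak = 1 − F(receptor)/F(no receptor). Then I will add the auxin NAA in early log phase, starting with 1 mM and checking that this species tolerates it. All three strains get treated, as NAA can lower the signal without any receptor. I will follow F(t)/F(0) for at least four hours. If we add a nuclear target, I will sample every few minutes early on.

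My rule is to keep the least leaky design that meets the four-hour deadline. A slower receptor could well win.

For the enzyme itself, I will tag a dispensable terminus and try a Cup1 cap on the degron's outer end, checking it afresh here. I will compare abundance and activity in tagged and untagged cells without auxin, because good growth can hide a tagging defect.

Last, I will try early and late induction, on either side of any diauxic shift. Stopping growth before production has started could cost us much of the product.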